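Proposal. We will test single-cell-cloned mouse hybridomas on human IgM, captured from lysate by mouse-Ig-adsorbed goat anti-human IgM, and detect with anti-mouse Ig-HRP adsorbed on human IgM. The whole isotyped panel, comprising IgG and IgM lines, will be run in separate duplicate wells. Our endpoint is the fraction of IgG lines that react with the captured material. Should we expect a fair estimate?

Review. Part of this panel is akin to the capture target, and such samples can stick to the coat whatever their specificity. Adsorbed anti-human IgM may retain mouse IgM, probably by shared μ epitopes, so your IgM lines could all look positive. In a screen of unknown wells, that would call for protein G-HRP over an F(ab')2 coat.

To bias your estimate, however, those readings would have to enter it. The lines are clonal and already isotyped, so IgM wells contribute to neither numerator nor denominator. Expect a fair estimate however brightly they develop, and proceed with the anti-mouse conjugate as proposed.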